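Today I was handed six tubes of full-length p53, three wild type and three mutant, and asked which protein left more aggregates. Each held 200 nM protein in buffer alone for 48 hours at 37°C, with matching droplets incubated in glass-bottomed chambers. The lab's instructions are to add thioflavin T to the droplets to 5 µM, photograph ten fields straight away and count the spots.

Do I need less dye? I would worry if it were present while dilute p53 assembled, because even 10 µM can suppress aggregation. For live imaging, I would start at 1 µM and check against a dye-free reaction. These samples, however, spent their 48 hours in buffer alone. The dye arrives just before the photographs, so it cannot have affected what formed. I will stain every droplet at 5 µM as written, keep the staining time and exposure identical, and compare counts across the replicates.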